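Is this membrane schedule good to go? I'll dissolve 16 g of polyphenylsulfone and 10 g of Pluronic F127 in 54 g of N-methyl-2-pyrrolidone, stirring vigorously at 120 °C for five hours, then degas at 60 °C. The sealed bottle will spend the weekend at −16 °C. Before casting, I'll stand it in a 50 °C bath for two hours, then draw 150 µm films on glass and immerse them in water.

Best answer: People will ask whether the polymer has time to dissolve, but five hours of vigorous stirring at 120 °C is adequate.

Look instead at the final reheating, which is treated as a harmless convenience. In a blend that mixes better cold, the last temperatures it experiences matter greatly. Cooling can make it uniform, and later warming both favours separation and speeds it up.

You have 20 wt.% polymer and 12.5 wt.% additive, which behaves just so. Your weekend storage should homogenize it, and the bath risks undoing that immediately before casting. You might then blame the cold for the haze and remove the one step that helped.

Delete the bath. This composition is two-phase from 20 °C to about 200 °C, so there is no warm setting at which it is stable. Gently remix any layers before chilling, and afterwards leave the bottle sealed on the bench for a few hours to reach 20–25 °C. Check that it is transparent and pours without lumps, and chill for longer if it is hazy. The clear solution is metastable, with demixing just slow enough to let you work, so cast promptly and keep the glass and blade at room temperature.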